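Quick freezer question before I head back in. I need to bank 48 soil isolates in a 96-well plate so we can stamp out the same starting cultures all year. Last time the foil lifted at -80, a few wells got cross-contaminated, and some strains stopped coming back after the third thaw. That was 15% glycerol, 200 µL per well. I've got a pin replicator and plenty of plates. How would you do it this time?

I'd make a stack of single-use plates and never refreeze one. Repeated thawing probably killed your strains, and 15% glycerol is fine.

- Grow each isolate from a purified colony to late log or early stationary phase, starting slow growers earlier. Freeze two cryovials of each as your permanent backup.
- Mix culture 1:1 with sterile 30% glycerol in a deep-well block. Use a checkerboard layout, so the 48 isolates alternate with sterile medium wells that reveal cross-contamination.
- Dispense 50 to 100 µL per well, which keeps liquid well clear of the seal. Make one plate per planned use plus about 20% spare. Thirty plates at 50 µL take 1.5 mL per isolate, so prepare about 1.8 mL, or use two blocks for weekly stamping.
- Seal dry rims at room temperature with foil rated for -80 °C, and roll it down firmly. Heat sealing on polypropylene plates is better still if you have a sealer. Add lids, mark A1, freeze flat and then bag them.
- For each use, peel the foil while the wells are still frozen solid, since droplets on the seal spread cells. Thaw under a fresh sterile lid, stir gently with the pins, stamp promptly and discard the plate.

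Sterilise the replicator with ethanol and flame if its pins allow, and let it cool fully. Stamp onto R2A or your usual medium, then give the cultures the same pregrowth before each experiment. Use broth in separate wells for swarmers or spreaders, which will overrun their neighbours on agar.

If freezer space is tight, make one plate per month, keep it on dry ice during use, and press the pins onto the frozen surface, resealing with fresh foil each time.

Before relying on the batch, test one plate after a few days frozen. All 48 should grow and the blanks should stay clear. Rebank any weak ones from a denser suspension, or inoculate them with 5 to 10 µL by pipette.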